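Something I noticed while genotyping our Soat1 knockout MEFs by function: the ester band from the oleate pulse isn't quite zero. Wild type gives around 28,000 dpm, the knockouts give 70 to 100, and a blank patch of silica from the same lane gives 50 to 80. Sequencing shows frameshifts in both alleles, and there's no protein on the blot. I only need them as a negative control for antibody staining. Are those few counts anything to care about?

No, those counts are nothing to worry about. Your knockout and blank ranges overlap, and the difference of about 20 dpm is less than 0.1% of wild type. Counting noise or a trace of label smearing along the lane would easily account for it. With frameshifts in both alleles, no protein and essentially no activity, you have a convincing knockout and can describe esterification as at background.

Go ahead with the staining. Fix and stain wild type and knockout side by side, image them with identical settings, and include a secondary-only coverslip. Wild type should show a reticular ER pattern, often including the nuclear envelope. If the knockouts show some haze, titrate the primary down and keep the dilution that best separates the two lines.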